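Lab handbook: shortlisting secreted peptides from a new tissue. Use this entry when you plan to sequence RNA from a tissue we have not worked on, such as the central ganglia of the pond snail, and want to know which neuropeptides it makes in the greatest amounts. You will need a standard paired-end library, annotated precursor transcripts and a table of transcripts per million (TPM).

TPM counts reads from anywhere in a transcript. Some peptide genes have far deeper coverage in a long 3′ untranslated region (UTR) than in the coding sequence (CDS), and rank highly although their peptide is scarce. This is established for two ant venom genes. Its frequency in snails is unknown, so check.

1. View each leading candidate's alignments and verify its boundaries, because a wrong annotation distorts every later step.
2. Divide mean 3′ UTR depth by mean CDS depth. Keep TPM if coverage is even, since the UTR then adds no distortion.
3. Compare with well-expressed transcripts of similar total and UTR length in that library. Shared skew means library bias needs attention first.
4. If the candidate is much more skewed, exclude mapping errors, then rank all candidates by aligned CDS bases divided by CDS length. This removes the UTR's contribution.
5. Report both rankings, because the second may predict peptide no better.
6. Where they disagree, use mass spectrometry. Untargeted runs can miss peptides, so run a calibrated, targeted assay before dropping an important candidate.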